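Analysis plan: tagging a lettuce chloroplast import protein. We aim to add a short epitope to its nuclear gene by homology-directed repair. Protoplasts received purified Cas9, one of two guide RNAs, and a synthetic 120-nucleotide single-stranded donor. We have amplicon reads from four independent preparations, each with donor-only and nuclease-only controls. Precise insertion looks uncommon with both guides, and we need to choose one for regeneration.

We first considered whether donor layout could make these low rates misleading. That concern arises when a long, Agrobacterium-delivered donor carries a promoter intended to open its duplex. Such a promoter may help at one end and do nothing at the other, so both placements need testing. Our donor is a short single strand with no promoter to place and no duplex to open. We will therefore compare the guides in the usual way.

1. We will confirm that both amplicon primers lie outside the donor, so that leftover oligonucleotide is not counted as an edit.
2. We will classify quality-filtered reads as unedited, precisely tagged, imperfectly tagged or carrying other indels.
3. We will divide precisely tagged reads by all aligned reads, using the controls to assess background and cutting.
4. We will compare guides within each preparation and report the mean paired difference with its confidence interval.

The guide giving more precise insertions will advance. If they cannot be distinguished, we will take the one with fewer predicted off-target sites.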